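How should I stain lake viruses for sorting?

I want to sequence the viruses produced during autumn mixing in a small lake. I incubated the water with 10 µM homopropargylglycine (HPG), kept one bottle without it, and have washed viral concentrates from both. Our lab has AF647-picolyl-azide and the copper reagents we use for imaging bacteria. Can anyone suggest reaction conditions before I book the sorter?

Best answer: Virions are barely detectable on a cytometer, so the half-hour reaction that suits bacteria can leave them buried in noise. Click both concentrates for six hours at room temperature, in dark, nearly full, closed tubes. Use argon-bubbled solutions giving just 0.1 µM azide, with 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM sodium ascorbate and 25 mM aminoguanidine. Without oxygen the copper stays active, and particles can become brighter against less background while remaining sequenceable. These conditions come from seawater, so check them against 30-minute aliquots of both concentrates.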